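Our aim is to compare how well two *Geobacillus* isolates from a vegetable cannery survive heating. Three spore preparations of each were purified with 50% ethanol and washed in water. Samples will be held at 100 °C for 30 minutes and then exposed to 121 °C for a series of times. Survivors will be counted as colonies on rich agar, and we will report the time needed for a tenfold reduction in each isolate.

The standard survivor-curve analysis will be used. Ethanol purification followed by heating is a concern when *Geobacillus* spores must germinate in buffered sugar, where the sequence nearly removes the response and only one activation should be applied. Our endpoint is growth on rich agar, on which ethanol-purified and water-washed spores show similar heat resistance, so the procedure stands.

For each preparation, we will regress log₁₀ viable count on exposure time over the linear range and calculate D = −1/slope. The isolates will be compared using preparations as replicates.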